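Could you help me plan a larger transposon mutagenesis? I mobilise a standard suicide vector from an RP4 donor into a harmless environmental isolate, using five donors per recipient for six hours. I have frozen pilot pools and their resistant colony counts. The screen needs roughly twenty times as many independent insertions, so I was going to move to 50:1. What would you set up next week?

Your pilot counts reflect two processes, the creation of mutants and the loss of recipients during mating. Natural RP4 limits repeat transfer through its exclusion protein, TrbK. Standard suicide vectors leave it out, so at 50:1 repeated mating might kill more potential mutants than the extra donors create.

Start by rebuilding the vector. Place trbK within the transposon, driven by a promoter and ribosome-binding site suited to your isolate. Bear in mind that it will remain there and may affect fitness or subsequent RP4 matings. Remove or methylate restriction targets and avoid CRISPR targets so that the DNA lasts long enough to be expressed.

Next, test both vectors at 1:1, 10:1 and 50:1, three matings each, always with six hours and the same recipient input. After counterselection, count mutants and all living recipients. Divide the latter by a no-donor count to obtain survival.

Protection in your isolate and at 50:1 is uncertain, so let mutants per mating choose the ratio. Cut donors or time if deaths continue. Then tune the transposase and verify unique insertions.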